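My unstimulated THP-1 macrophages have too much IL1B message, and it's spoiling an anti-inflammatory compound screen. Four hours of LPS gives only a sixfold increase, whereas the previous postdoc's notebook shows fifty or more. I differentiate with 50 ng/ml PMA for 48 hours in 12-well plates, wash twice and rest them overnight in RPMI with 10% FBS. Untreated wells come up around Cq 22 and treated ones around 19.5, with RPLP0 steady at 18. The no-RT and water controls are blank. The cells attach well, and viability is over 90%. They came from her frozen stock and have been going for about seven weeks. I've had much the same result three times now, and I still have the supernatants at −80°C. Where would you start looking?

I'd start with the PMA, which induces IL1B itself. An overnight rest after 50 ng/ml is often too short for that to subside. Try 10 ng/ml for 24 hours, three gentle washes and 72 hours in fresh medium, extending the PMA to 48 hours if attachment suffers. Check her notebook for the rest time and serum lot, too.

Next comes endotoxin in the serum or another reagent, which a fresh, low-endotoxin lot would fix. After that, suspect the culture, since seven weeks allows drift and mycoplasma can raise the baseline without hurting viability. Test for it and thaw an early vial now as your fallback.

One experiment should separate the first two. Compare your current and gentler PMA treatments, each with overnight and 72-hour rests, with and without LPS, and add your current protocol in different serum. You want untreated IL1B at Cq 25 or later with treated wells still near 19.5, which gives roughly fiftyfold. If the baseline falls but induction stays weak, try fresh LPS at 100 ng/ml, then the new cells.

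A TNF ELISA on your saved supernatants is worthwhile meanwhile. High TNF in untreated wells supports ongoing activation, while little after LPS suggests weak stimulation. Secreted IL-1β is less informative because its release also depends on inflammasome activation.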